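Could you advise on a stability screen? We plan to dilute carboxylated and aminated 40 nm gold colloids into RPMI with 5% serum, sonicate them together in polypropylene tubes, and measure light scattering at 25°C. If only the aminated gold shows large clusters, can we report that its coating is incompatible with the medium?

Notice that both coatings go through identical processing. Candidates often have different tolerances, and whichever is furthest from the chosen setting looks defective. Bacterial mutants, for instance, can seem to have lost indole's protection against an antibiotic when they just need a different indole dose from their parent.

Your single dose is the ultrasound. If it is wrong for one coating, you could reject a serviceable particle.

I can't say that gold behaves this way, but aminated polystyrene in such medium is aggregated by sonication that leaves plain and carboxylated beads dispersed. Merely vortexed, it is mostly single at first, though its zeta potential is close to zero. So measure a vortex-only aliquot of each colloid straight away, alongside the sonicated one and a medium blank. If only sonication produces clusters, leave it out. If both aliquots cluster, examine the medium, concentration and stock.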